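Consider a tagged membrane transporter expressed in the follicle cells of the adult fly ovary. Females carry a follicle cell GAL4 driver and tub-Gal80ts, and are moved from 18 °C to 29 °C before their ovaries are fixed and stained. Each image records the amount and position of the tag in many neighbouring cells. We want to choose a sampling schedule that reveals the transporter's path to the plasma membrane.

A cell becomes visible once its own protein exceeds background. If cells escape repression at different times, a plausible but untested explanation, isolated positives must precede widespread staining. Their protein is young, so it should lie near its source, the endoplasmic reticulum. Longer induction blurs both distinctions.

For wing disc Notch, this window can come at just two hours. Therefore, warm for two hours, seek single cells with perinuclear, Calnexin-positive puncta in full-depth stacks, and follow sibling flies returned to 18 °C. Recalibrate for ovaries, warming longer if nothing appears and less if cells merge.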